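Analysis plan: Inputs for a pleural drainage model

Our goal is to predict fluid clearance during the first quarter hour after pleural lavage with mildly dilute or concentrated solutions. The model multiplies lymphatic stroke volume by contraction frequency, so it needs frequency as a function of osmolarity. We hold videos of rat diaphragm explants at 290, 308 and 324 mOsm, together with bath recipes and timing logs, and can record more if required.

Such recordings are usually made by replacing some bath glucose with a sugar alcohol and varying its concentration. Any direct action of that solute therefore enters the clearance prediction. Sorbitol alone lowers frequency by roughly a fifth to a half, depending on dose, and would probably steepen the fitted relationship. Baseline normalization cannot repair this.

1. We will exclude sorbitol runs, along with runs adjusted using NaCl, which adds ionic effects.
2. We will check the working glucose level against about 5 mM, because high glucose can suppress pumping.
3. We will establish how long mannitol controls match iso-osmotic, non-suppressive glucose-only controls, expecting about 20 minutes. Later frames will be excluded, counting from first mannitol contact, including equilibration.
4. Replacement explants will equilibrate in glucose-only solution. If the checks pass, baths will contain 16.5 mM glucose plus 1, 16.5 or 33 mM mannitol. Each explant gets 5 minutes in the middle bath, then one test bath.
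5. The model input will be each minute's frequency-to-baseline ratio, divided by that ratio in time-matched mannitol controls. This preserves the early rise and later fall in dilute baths.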